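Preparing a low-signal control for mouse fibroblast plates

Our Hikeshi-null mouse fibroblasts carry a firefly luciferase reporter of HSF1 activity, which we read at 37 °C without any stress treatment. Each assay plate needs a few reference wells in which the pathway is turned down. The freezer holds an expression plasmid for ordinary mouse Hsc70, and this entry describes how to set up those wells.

1. Fuse a classical nuclear localization signal to Hsc70 first. Without Hikeshi, even abundant Hsc70 stays largely cytoplasmic, away from nuclear HSF1.
2. Use the unmodified plasmid only for comparison. It may brighten your "low" wells, possibly by keeping cytoplasmic luciferase, its client, active longer. This is unverified in mouse cells, so titrate both plasmids.
3. Divide each reading by that from matched wells expressing the same luciferase constitutively, to account for effects on the enzyme.
4. Accept the control once Hsc70 stains nuclear and both light and Dnajb1 mRNA fall, since light alone can mislead.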